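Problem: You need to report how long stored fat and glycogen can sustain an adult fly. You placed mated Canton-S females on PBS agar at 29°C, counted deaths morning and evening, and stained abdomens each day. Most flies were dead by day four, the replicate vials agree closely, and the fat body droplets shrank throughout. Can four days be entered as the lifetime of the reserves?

The medium is PBS, on which flies can die days before their reserves require, however tight the replicates.

Remedy: Repeat on holidic mineral agar. Per litre, autoclave 20 g agar, then add sterile buffer (3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃) and, separately, 250 mg each of CaCl₂·6H₂O and MgSO₄, 25 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Allow up to ten days, staining through day seven or later for late lipid changes. Evidence is limited, so run PBS alongside and measure triglyceride and glycogen near death.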